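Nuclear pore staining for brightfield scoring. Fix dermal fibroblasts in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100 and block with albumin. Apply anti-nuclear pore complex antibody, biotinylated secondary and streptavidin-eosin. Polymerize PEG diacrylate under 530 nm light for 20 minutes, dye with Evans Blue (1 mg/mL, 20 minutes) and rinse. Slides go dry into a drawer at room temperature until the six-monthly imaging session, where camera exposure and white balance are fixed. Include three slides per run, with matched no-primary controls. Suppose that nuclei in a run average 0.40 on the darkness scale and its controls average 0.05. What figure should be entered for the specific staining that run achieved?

Subtracting a matched control works for conventional stains because their deposits stay put until imaging, so the question is whether yours does too. Evans Blue is only soaked into the polymer, and slides may wait up to six months. Your controls wouldn't reveal a loss, since they have little polymer to lose dye from.

However, migration needs a solvent, and a dried, crosslinked film offers very little mobility to a large, charged, nonvolatile dye. Fading would need light or reactive chemistry, and Evans Blue is a stable azo dye kept here in a dark drawer. Shifting your result by even 0.05 would take a loss of roughly a seventh of the specific colour, which seems unlikely unless the slides get damp. Evans Blue also binds albumin and cell protein, but the no-primary slides share that background, and at 0.05 it is small.

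Enter 0.35, from 0.40 minus 0.05, as the run's background-corrected nuclear darkness, with no storage correction. Record the two raw values and the staining and imaging dates alongside it.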